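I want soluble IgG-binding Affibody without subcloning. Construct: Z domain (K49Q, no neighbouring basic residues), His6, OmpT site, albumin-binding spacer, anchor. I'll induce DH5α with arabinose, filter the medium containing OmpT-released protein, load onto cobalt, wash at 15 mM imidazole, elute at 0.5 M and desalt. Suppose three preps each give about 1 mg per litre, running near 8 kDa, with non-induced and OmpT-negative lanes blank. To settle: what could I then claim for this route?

The K49Q substitution matters because OmpT cuts preferentially between adjacent basic residues. It removes the Z domain's Lys-Lys pair, leaving the engineered site as the obvious target. Position 49 is in helix 3, away from the Fc-binding face on helices 1 and 2.

Could release or purification still leave a damaged, inactive protein? An internal cut would separate the N-terminal portion from His6 and shorten the tagged product. A cobalt-retained band near 8 kDa fits the whole domain plus its tag and a short linker. The gel would miss the loss of a few terminal residues, but that should spare the binding face. Z is also a stable, cysteine-free helical bundle that refolds readily and routinely tolerates cobalt and 0.5 M imidazole, which desalting then removes. Nothing here makes loss of binding likely.

The blank non-induced lanes tie the band to construct expression, and the blank OmpT-negative lanes tie its release to the protease.

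I could therefore claim that this route reproducibly gives soluble, His-tagged Z(K49Q) of the expected size at about 1 mg per litre, directly from the display construct's culture medium, without subcloning or cell lysis. The product should bind IgG, although quoting an affinity would require a binding measurement.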